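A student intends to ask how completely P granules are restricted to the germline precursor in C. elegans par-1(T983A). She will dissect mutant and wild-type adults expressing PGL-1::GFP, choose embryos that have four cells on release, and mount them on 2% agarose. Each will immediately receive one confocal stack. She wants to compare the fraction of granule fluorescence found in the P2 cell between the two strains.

Question 1. When does an ordinary pad call for extra care with this mutant?

It does so when live zygotes are mounted young and develop under the coverslip. Compressed par-1(T983A) zygotes can give variable measurements of asymmetry. Flattening might disrupt polarity while it is being set up, although early dissection, buffer or imaging could also account for the variation. Someone measuring such zygotes would compare early and late mounting, with and without spacers. If early embryos differed, that person would first try keeping only those whose pronuclear migration had already begun at mounting.

Question 2. Does that concern apply to the student's embryos?

No. They already have four cells when they leave the mother. Zygote polarization, the first division and the division that produces P2 have all taken place in the uterus, before any buffer, pressure or excitation light. Her preparation cannot reach back and change those events, and an immediate stack records the inheritance they produced. There are no pronuclei to stage, and a comparison of zygote mounting times would test a treatment that none of her embryos receives.

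Question 3. How should she carry out the comparison?

She should raise both strains at the same temperature and dissect adults of matched age. After mounting, she should confirm in transmitted light that each embryo still has four cells and identify P2 by its position, choosing embryos before looking at GFP. Each stack should cover the full depth of the embryo, with identical settings that leave the granules unsaturated.

With genotype labels hidden, she should subtract background, identify granules by one consistent rule and calculate:

P2 fraction = summed granule intensity in P2 / summed granule intensity in all four cells.

Each embryo contributes one value. She should collect embryos from several mothers on several days, plot the individual values and report the difference between strains with its uncertainty. She can go ahead on ordinary agarose pads as planned.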